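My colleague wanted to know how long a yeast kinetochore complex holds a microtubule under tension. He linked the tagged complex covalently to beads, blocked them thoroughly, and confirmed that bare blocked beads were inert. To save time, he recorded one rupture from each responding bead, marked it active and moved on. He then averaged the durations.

Moving on after one rupture hides whether the bead could bind again. Complex adsorbed to the blocking layer can probably hold once before being pulled off, inflating his count and possibly lowering his average. Bare beads cannot expose that.

He should remeasure, accepting beads and their durations only after two or more separate loaded attachments, while retaining every bead in the total. Since this artifact is unconfirmed for kinetochores, he also needs identically handled beads with the full tagged complex but no coupling ligand. If those qualify, he should wash more stringently.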